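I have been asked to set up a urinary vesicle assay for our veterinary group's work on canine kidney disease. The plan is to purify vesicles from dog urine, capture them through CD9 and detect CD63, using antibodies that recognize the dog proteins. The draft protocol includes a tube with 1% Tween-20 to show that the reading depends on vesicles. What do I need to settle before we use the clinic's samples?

I need to know whether that tube can actually serve as a negative. Anything displaying both markers can register, so disruption need not silence it. Tween-20 can even raise the signal from a plasma vesicle standard in a CD81/CD63 bead assay. That evidence is thin and does not cover dog urine or my antibodies, but I risk throwing out real signal if I trust the draft untested.

I'll split one urine preparation six ways: untreated, Tween-20 at 1%, 5% and 15%, and chilled sonication for 5 and 20 minutes. The longer sonication can take the plasma standard close to background, so it is worth trying here. I'll load equal amounts in replicate and give blanks and calibrators the same detergent as their samples.

Any aliquot reading near blank then gets separate CD9 and CD63 assays, because ruined epitopes would look like success. If nothing passes, I'll first alter the sonication or try a stronger detergent. The Tween tube stays in my protocol only if it removes the signal and leaves both proteins detectable.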